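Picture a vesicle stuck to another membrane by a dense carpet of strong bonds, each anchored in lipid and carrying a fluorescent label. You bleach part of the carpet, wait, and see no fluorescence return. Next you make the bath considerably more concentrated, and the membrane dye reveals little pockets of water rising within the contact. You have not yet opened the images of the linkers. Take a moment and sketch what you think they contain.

Many of you will have drawn a solid bright disc, reasoning that stationary bonds must snap where they stand. Yet nothing was pulling those bonds sideways during your bleaching test. A swelling pocket stretches them, and they can shed that elastic energy by sliding to where the membranes lie closer. This drive far exceeds the one behind bleaching recovery. Think of a paste that sits still until you squeeze it, although nobody has measured a yield stress for this layer.

So put a dark hole under every pocket. Widen the patch to accommodate them, and keep the rest about as bright as before, without strong rims.

What does crowding change, then? It hinders water and solute in the gap, making your holes smaller and confining them toward the perimeter. They remain essentially empty of linker.

To test your sketch, overlay the earliest lipid and linker frames, then add up the linker signal above background. An unchanged sum suggests that the bonds moved intact. That result rests on few vesicles, so confirm it yourself.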